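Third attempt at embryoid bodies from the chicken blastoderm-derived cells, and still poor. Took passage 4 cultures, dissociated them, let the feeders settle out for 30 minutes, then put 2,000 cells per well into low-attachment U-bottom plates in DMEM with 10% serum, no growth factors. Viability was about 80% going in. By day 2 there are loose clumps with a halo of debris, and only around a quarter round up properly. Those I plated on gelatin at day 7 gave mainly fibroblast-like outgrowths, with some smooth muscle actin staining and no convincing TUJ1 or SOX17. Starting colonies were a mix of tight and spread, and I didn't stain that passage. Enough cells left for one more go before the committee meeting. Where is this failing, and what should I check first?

My best bet is that the starting cultures have already partly differentiated, given the spread colonies and fibroblast-like outgrowths. Death after dissociation probably adds to it. Before committing the remaining cells, stain a small sample for SSEA-1 or alkaline phosphatase.

1. If only the tight colonies are positive, pick those and expand them once on fresh feeders. Picking also reduces feeder carryover, which could explain some actin staining. If few are positive, thaw an earlier passage or rederive. If you grow them in FGF2 with WNT inhibitors, use inactivated STO feeders, both IWR-1 and XAV-939, and about 4 ng/mL FGF2, as the cells tend to differentiate on primary mouse embryonic fibroblasts in that medium. Even on STO, expect only several passages, so make embryoid bodies early.
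2. If most are positive, dissociation is the main suspect. Use small, gently lifted clumps for most wells. For the rest, try 4,000 to 5,000 cells per well, spun at about 200 g for 3 minutes. Add 10 µM Y-27632 for the first 24 hours, although its benefit is less established in chicken. You want compact spheres by day 2.
3. If good spheres still give only mesoderm, suspect the conditions, since serum suppresses neural differentiation. Move some into N2B27 at day 2, and give others low serum with 50 to 100 ng/mL activin A. Stain for SOX17 around day 5 and TUJ1 around day 14.

Meanwhile, test both antibodies on chick embryo tissue, as SOX17 antibodies may not cross-react. Save undifferentiated cells and some aggregates for RNA, so qPCR for PAX6, TBXT and SOX17 can give you committee data if staining fails.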